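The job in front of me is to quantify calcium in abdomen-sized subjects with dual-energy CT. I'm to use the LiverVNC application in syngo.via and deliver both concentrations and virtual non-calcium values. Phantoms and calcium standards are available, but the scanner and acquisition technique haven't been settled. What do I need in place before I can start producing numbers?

I'm borrowing software built for iodine, and typing in a calcium ratio isn't enough to convert it. Its default beam-hardening correction assumes my ratio belongs to a head and rescales it for size as iodine would require. Calcium varies less, so it ends up overcorrected. At abdomen size, sequential 80/140 kV scans retain calcium in the subtracted image and read around a fifth low. Split-filter values can saturate in either direction. Quieter images would be just as biased, and giving the correction a body ratio would count size twice.

The remedy is to switch the correction off and supply a ratio matched to size and technique. That is established on the Definition Edge with VB30, in 20 and 35 cm phantoms at 50–300 mg/ml. Patients may be measured less accurately, and on another system I need to find out whether the bias is there.

So I'll settle the technique first. Then I'll scan calcium standards in a phantom the size of my subjects and fit the slope of low-energy against high-energy HU. Each size gets its own slope. I won't guess the trend or the direction of the bias, because on one scanner the ratio can go up with size for sequential scans and down for split-filter scans.

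For the test, I'll set an HU tolerance and make a separate scan of 50, 100 and 300 mg/ml inserts, plus a calcium-free control of the same base material. The control's value must come from the ordinary mixed image, since decomposition could distort it as well. I'll process that scan with our usual settings, and again with the correction off and my fitted ratio.

If the usual virtual non-calcium values agree with the control within tolerance, I'll keep those settings. If both versions fail, I'll report numbers from neither. If only the matched version passes, that becomes our protocol.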